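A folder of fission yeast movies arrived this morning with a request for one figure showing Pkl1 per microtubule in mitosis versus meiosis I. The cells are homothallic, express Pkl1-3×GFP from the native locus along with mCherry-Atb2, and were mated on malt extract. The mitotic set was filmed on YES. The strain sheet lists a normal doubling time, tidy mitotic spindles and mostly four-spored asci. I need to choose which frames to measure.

The customary choice is mid-metaphase, trusting the strain sheet, but nothing on that sheet examines a meiosis I spindle. With this fusion, rich-medium mitosis can look clean while meiotic metaphase runs long on a short spindle and essentially every zygote develops protrusions in anaphase B. Such cells usually still make four spores.

Choosing the phase therefore matters most. Early assembly should be spared, so my candidate frame is one minute before the length plateau.

To confirm that, I need matched movies with untagged Pkl1, taken every minute for three to four hours and including breakdown. Alongside YES mitoses and zygotes, I will follow vegetative cells on the malt-extract pad, as medium alone can bring out some protrusions. I will check duration, length, velocity and protrusion frequency phase by phase.

If assembly agrees, I will sum-project my chosen frame, integrate background-corrected line scans and plot GFP divided by mCherry, allowing for the extra tubulin in meiosis. The legend will state that the fusion is partly functional and its abundance may not be native.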